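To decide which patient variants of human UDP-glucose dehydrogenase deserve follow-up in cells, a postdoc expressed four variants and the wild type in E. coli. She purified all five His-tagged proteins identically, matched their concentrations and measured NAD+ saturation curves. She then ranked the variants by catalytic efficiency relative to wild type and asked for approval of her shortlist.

Repurify all five proteins with an on-column wash of 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, before ranking them. Leave out glycerol and continue until the 260 nm peak clears. Ordinary purification, even with dialysis or gel filtration, leaves the bacterial inhibitor UDP-4-keto-xylose bound, creating a lag and raising apparent Km. Variants may retain different amounts, so identical handling does not cancel the error. Check that each tolerates the wash, loses any lag and, once dialyzed, releases essentially no 262 nm absorbance into the supernatant on boiling. Then repeat the curves.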